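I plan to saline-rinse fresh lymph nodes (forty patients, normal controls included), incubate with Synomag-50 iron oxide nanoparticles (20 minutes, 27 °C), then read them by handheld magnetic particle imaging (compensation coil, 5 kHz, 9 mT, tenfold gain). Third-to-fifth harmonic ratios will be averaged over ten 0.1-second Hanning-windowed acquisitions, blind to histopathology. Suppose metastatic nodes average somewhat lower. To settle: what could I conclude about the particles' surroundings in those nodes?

A lower third-to-fifth ratio, if it holds up against the variation between patients, would suggest that the particles rotate somewhat more freely in metastatic nodes. Their immediate surroundings would be less viscous, or would bind or confine them less.

A 50 nm particle in water at 27 °C has a Brownian relaxation time of roughly 40 microseconds, corresponding to about 4 kHz, so a 5 kHz drive is well placed to sense changes in drag. Hindering rotation generally weakens the fifth harmonic more than the third and raises the ratio, while freer rotation lowers it. Both harmonics scale with the amount of iron, so differences in uptake largely cancel.

That cancellation would fail if the nodes held so little iron that the fifth harmonic sank into noise, which would inflate it and lower the ratio. However, assuming an ordinary soak of around 1 mg of iron per ml, just 10 μl of retained liquid carries roughly 10 μg, whereas detectors of this kind typically reach about a microgram or below at close range. Synomag gives strong harmonics at 9 mT, and a full second of acquisition at known frequencies rejects most noise. The detection limit is therefore an unlikely explanation.

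The result would point to a modestly less restrictive environment, on average, in the tissue that the particles reach, with viscosity, binding and confinement all contributing to that one number.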